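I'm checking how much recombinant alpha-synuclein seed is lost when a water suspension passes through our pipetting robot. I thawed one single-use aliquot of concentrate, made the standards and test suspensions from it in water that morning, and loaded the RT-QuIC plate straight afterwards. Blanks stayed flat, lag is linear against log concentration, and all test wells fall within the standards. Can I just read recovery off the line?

Yes. Such curves can mislead when fibrils are frozen after dilution in water, which can shorten lags most at low concentrations, or when samples contain CSF, which can speed or slow seeding. Your standards and samples came from the same aliquot, went into water that morning and were plated directly, so they share both diluent and freezing history.

Fit lag = a − b × log10(concentration), then calculate each concentration as 10^((a − lag)/b). Divide by the concentration you gave the robot, and report that recovery with the variation among replicates.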